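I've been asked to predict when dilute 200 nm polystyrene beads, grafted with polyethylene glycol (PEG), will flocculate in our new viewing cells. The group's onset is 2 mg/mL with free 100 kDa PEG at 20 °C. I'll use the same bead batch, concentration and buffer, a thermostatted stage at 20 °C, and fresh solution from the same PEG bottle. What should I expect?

Lamp heating could disturb the flocs, but the thermostat covers that.

I am inheriting a benchmark, though, and benchmarks pull predictions toward whatever they were set on. Amplitude norms from an older calcium indicator can make healthy neurons look weak with a faster one. With these beads, moving to 2–8 kDa PEG raises onset 40–50-fold, far beyond simple scaling, possibly because short coils enter the graft.

That requires a change of class, and I'm making none. My chains come from the same bottle. So I expect onset near 2 mg/mL, and will run the usual 0, 1, 2, 3 and 4 mg/mL, watching under the microscope for strings and branched clusters over one day to two weeks.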